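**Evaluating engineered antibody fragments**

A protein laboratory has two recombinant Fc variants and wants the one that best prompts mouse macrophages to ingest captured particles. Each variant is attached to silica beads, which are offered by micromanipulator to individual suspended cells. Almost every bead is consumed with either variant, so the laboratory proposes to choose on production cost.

A tie under assisted delivery does not establish equal potency. With neutrophils, this procedure can hide an opsonin's frequent failure to trigger ingestion after free binding. Whether it does so here is unknown, so the variants should be ranked in mixed suspensions, with micromanipulation kept for mechanics.

Prepare beads with covalently linked Atto647 oligonucleotide and equal, nonsaturating Fc densities, alongside uncoated controls. Agitate about ten per macrophage without serum at 37°C, trying 10–25 minutes first. Chill, divide, and add either buffer or 1 µM final complementary BlackBerry Quencher strand. Fix after ten minutes on ice.

Flow cytometry gives background-corrected means for all macrophages, Q with quencher and U without. Free beads give their own quenched-to-unquenched ratio, r. Assuming ingestion does not change brightness, the share inside is (Q/U − r)/(1 − r). Favor the variant with the larger share within each cell preparation, and verify location confocally. The percentage of positive cells cannot settle the choice, since it overlooks beads stranded on cells that have ingested another.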